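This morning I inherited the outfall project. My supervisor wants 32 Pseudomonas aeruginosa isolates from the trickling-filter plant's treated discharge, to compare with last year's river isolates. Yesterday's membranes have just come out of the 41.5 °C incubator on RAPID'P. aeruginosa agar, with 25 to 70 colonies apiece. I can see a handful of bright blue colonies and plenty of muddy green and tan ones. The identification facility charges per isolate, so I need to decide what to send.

The bright blue ones are tempting, but in effluent, colonies that are only blue or green are mostly other organisms. Most of the real ones have some brown in them, so I will pick across blue, green, brown and the shades between.

I also should not pay to identify picks straight off the filter. So far they have only shown that they can grow on a membrane. Perhaps it holds back selective agents, or perhaps neighbours feed them, but the cause is unproven. Placed directly on the same agar, about a quarter should fail, while nearly every true P. aeruginosa comes back. I need not rescue those failures.

At 1.5 picks per isolate wanted, I need 48 colonies. With eight streaks per plate, that takes six plates, incubated at 41.5 °C for 21 ± 3 hours. Only streaks that regrow in a target colour will go for MALDI-TOF, which should catch the few remaining impostors. The expected yield is only a rough guide from limited evidence, so I will record mine and adjust the next round.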